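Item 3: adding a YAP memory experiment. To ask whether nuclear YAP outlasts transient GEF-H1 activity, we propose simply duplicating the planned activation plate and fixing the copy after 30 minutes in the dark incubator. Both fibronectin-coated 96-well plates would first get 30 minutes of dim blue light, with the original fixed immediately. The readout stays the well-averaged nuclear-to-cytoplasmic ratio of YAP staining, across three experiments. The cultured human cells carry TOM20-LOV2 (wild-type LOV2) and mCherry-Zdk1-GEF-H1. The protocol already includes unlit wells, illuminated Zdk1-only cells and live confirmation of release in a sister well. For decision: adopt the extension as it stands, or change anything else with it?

Blue light releases Zdk1-GEF-H1 from mitochondrial LOV2, and darkness is supposed to put it back. The activation plate depends only on the first step. The memory plate also depends on the second, because persistent nuclear YAP means little if GEF-H1 is still free.

Is 30 minutes long enough for the switch to reset? Wild-type LOV2 returns to its dark state within a minute or two, so the photochemistry is no obstacle. But a reset anchor still has to retrieve its cargo. GEF-H1 has binding partners of its own, notably microtubules if the construct retains the relevant regions, and half an hour of release gives it time to settle elsewhere. There is a real risk that it returns slowly and keeps activating RhoA in the incubator.

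Would the existing controls expose that? Unlit wells account for dark leakiness, and illuminated Zdk1-only cells account for effects of light and the tag. Neither contains GEF-H1 that has been released. The sister well confirms release, but not recapture. Continued stimulation and true downstream persistence could therefore give identical results throughout the present design.

Other worries seem smaller. Well averages conceal differences between cells but can answer whether YAP remains elevated overall. Duplicating the plate duplicates its controls, which handles staining differences. YAP also shuttles within minutes, so a 30-minute chase is a reasonable first test, although it would not establish long-term memory.

The missing evidence is cheap to obtain, since the sister well is already on the microscope and mCherry can be excited without triggering LOV2.

Adopt the extension with one addition: give that well the full 30 minutes of illumination, then follow mCherry through the 30-minute chase at 37°C with no blue light. If its distribution returns to baseline within a few minutes, keep the proposed timing. If recovery is slow, count the 30 minutes from completed recapture. If it never recovers, do not interpret retained nuclear YAP as memory with this construct.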